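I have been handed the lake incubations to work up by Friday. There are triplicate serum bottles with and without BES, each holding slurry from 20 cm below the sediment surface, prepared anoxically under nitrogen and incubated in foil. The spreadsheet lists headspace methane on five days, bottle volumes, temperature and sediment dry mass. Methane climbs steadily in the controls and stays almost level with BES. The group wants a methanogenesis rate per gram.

Can I simply subtract? The case where I would hesitate is oxygenated water in the light. There BES can stimulate methane production, possibly through photosynthetic bacteria, and the extra gas could hide whatever was inhibited. These bottles contain buried sediment, kept without oxygen or light, so that concern does not apply. This is the ordinary use of BES, and the nearly level treated curves are what I would expect. I will do the usual calculation.

1. I will convert each headspace reading into moles using n = pV/RT, with p as the methane partial pressure and V as the headspace volume. I will add dissolved methane from its solubility at the incubation temperature, and account for any gas withdrawn during sampling.

2. I will plot total methane against time for each bottle and fit the linear portion, using the same interval for both treatments. Working with slopes keeps any methane carried in with the mud from counting as production.

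3. I will divide each slope by the dry mass in that bottle, since slurry never dispenses perfectly evenly. That gives me three independent rates per treatment.

4. I will calculate the BES-sensitive rate as the mean control rate minus the mean BES rate. Its standard error is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of the two sets of rates.

5. I will divide that difference by the control rate to show how much production was suppressed. Any small remainder may come from methanogens that escaped inhibition, which would make my estimate slightly conservative. With treated curves this flat, it will hardly matter.

On Friday I will report the difference as methanogenesis in nanomoles per gram of dry sediment per day, along with its uncertainty, the temperature and the BES dose. I will label it as a slurry rate, since mixing disturbs the sediment. No further incubations are needed.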